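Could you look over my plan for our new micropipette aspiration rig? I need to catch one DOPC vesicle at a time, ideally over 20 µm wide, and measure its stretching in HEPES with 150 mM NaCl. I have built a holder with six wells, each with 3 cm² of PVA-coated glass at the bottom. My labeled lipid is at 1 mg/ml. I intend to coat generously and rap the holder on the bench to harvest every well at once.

Load the wells sparingly and harvest each with a pipette. In your saline, vesicles grow as crowded hemispheres stuck to the PVA, whatever the holder's shape. Rapping works in low salt, but here it would deliver clumps that you cannot aspirate cleanly. A sonic bath would leave small vesicles with internal tubules.

1. Spread about 3.9 µl of stock evenly in each well. That is 1.3 µg/cm² multiplied by 3 cm² and divided by 1 mg/ml.
2. Vacuum dry for at least two hours, then swell for about an hour in 1 ml of buffer per well.
3. Slowly cycle 200 µl in and out just above each film. Keep the holder steady, because one knock reaches all six wells.
4. Use a cut tip to load the aspiration chamber, pretreated for five minutes with 3 mg/ml beta-casein.

Check there for lone, defect-free vesicles of roughly 10–100 µm. Yields have not been quantified, so the load may need adjusting. Lower it if clumps persist, and soften the flow if you see tubules.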